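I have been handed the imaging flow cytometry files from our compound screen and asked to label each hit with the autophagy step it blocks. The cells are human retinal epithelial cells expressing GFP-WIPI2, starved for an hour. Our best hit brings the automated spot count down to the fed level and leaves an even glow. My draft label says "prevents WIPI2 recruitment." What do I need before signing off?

I should fractionate identically treated cells before naming the step. The cytometer counts only bright clusters, so WIPI2 could stay on tiny membranes, or even accumulate there, and still score as diffuse. I'll homogenize without detergent, pellet membranes, and blot lysate, supernatant and pellet, comparing pellet WIPI2 per unit of calnexin with vehicle. Separately, I'll measure lipidated LC3. If WIPI2 leaves the pellet while its total holds, impaired recruitment or retention fits. If it stays while lipidation falls, the block probably follows binding. For now, my label is "prevents detectable puncta."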